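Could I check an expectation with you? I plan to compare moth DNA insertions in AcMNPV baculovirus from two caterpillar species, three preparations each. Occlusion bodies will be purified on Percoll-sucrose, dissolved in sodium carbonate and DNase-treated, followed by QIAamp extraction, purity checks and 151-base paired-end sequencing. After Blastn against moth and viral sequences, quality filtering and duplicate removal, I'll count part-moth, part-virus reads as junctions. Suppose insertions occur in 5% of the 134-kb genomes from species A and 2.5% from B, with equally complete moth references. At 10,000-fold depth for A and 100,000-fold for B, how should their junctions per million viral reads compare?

Each insertion creates two junctions, and the chance that a read crosses one depends on insertion frequency and read length. With one insertion per affected genome, A should give about 0.05 × 2 × 151/134,000, or 113 junction reads per million, and B about 56. Requiring roughly 20 alignable bases on each side reduces both by about a quarter. Greater depth increases junction reads and viral reads together, so it cancels.

Residual moth DNA could become joined to viral fragments during library preparation and add false junctions. To matter, this would have to contribute tens of reads per million. As a rough illustration, if 0.5% of reads were chimeric, moth DNA would need to approach 0.5% of the library. Gradient purification removes most host material, and DNase attacks what remains exposed after the occlusion bodies dissolve, while packaged DNA stays protected. Background is therefore likely to be small beside the expected signal. Junctions falling precisely at transposon ends would support that reading.

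Duplicate removal could also penalise the deeper library by discarding independent fragments that happen to look identical. However, B should yield only about 3,700 junction reads among 89 million viral reads, compared with about 740 among 8.9 million for A. Spread across insertion sites and distinguished by both fragment ends, few of these should coincide. Serious loss would require a handful of dominant junctions combined with single-read deduplication, or a library of very low complexity. The viral denominator should be counted without collapsing reads merely for sharing a start position, since those positions saturate at both depths.

Species A should therefore show about twice as many junctions per million viral reads as B, roughly 80 versus 40 after filtering. B will provide about five times as many junction reads in total, but normalisation should recover the twofold difference in insertion frequency.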